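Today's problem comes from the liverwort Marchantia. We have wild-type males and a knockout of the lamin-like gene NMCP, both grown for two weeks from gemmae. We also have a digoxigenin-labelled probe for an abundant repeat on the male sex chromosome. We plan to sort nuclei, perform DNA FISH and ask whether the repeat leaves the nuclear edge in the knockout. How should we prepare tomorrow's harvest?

Start both genotypes at 0.1% formaldehyde, which is 125 µL of 16% stock in a final 20 mL. You may want to protect the mutant nuclei with 4%, but even routine fixation that suits wild type can erase the mutant's signal, however abundant the repeat. The evidence for 0.1% is qualitative and limited to one repeat, so try 0.3% and 1% alongside it, keeping time and temperature equal. Choose one concentration that gives intact nuclei and high, similar detection in both genotypes, and check that the wild-type locus stays compact and peripheral.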